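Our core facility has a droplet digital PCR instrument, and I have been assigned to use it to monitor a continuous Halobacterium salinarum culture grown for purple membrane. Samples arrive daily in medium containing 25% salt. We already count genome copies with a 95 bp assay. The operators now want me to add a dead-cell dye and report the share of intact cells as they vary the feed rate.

Counting droplets will not fix anything that goes wrong in the tube. Dead-cell DNA that escapes propidium monoazide (PMA) still makes a positive droplet. High salt, a short target and apparently the S-layer all favour that escape.

In qPCR terms, a short target allows about 3 cycles of suppression even with EDTA, so roughly a tenth of dead cells register. A long target without EDTA allows about 6. Combining them exceeds 10, leaving under 0.1%. I therefore need EDTA and a redesigned assay near 580 bp.

I will spin down the cells and take them up in 15% sucrose, 2 M NaCl and 25 mM KCl. With that support, live cells should stay sealed as they round up during 10 minutes in 5 mM EDTA. One of two aliquots gets 50 µM PMA. After 10 minutes of darkness and 40 of chilled 470 nm illumination, I will lyse both in water and dilute for droplets.

The intact share is the PMA-to-untreated concentration ratio, divided by that ratio for healthy cells. I am extrapolating from qPCR on one strain, so I must check long-product droplet separation and known live/killed mixtures first.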